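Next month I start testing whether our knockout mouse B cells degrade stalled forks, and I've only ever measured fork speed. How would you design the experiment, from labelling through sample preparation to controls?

Use your two usual labels, then stall the forks with hydroxyurea (HU) and ask whether the second tract shortens. Activate splenic B cells for about 48 hours with LPS (25 µg/ml) and IL-4 (5 ng/ml), checking that both genotypes proliferate similarly.

Give 25 µM CldU for 20 minutes, then add 250 µM IdU directly for 20 minutes, since the excess saves a spin. Harvest half as the untreated control. Wash the rest quickly in warm medium containing HU, so forks don't run on unlabelled, and incubate in 4 mM HU for three hours.

Harvest straight into ice-cold PBS at about a million cells per ml. Lyse 2 µl on a slide with 7 µl of 0.5% SDS, 200 mM Tris pH 7.4 and 50 mM EDTA for about eight minutes. Tilt, dry, fix in 3:1 methanol:acetic acid and stain as usual.

Include wild-type littermates, BRCA1- or BRCA2-deficient cells as a positive control, and HU plus 50 µM mirin to test MRE11 dependence. Score 150 two-colour tracts per sample blind, comparing median IdU/CldU ratios across at least three mice per genotype.

Protected forks stay near their untreated ratio, while degradation typically gives 0.5 to 0.7. If the positive control barely shifts, extend HU to five hours, checking viability.

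A tract can also stay full length when only one nascent strand is lost. Before calling the knockout protected, permeabilise cells and digest any surviving single strand with S1 nuclease (20 U/ml, 30 minutes, 37°C) before spreading, alongside buffer-only and digested wild-type controls. S1 also cuts gaps, so confirm any shortening by staining for exposed nascent IdU without denaturation.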